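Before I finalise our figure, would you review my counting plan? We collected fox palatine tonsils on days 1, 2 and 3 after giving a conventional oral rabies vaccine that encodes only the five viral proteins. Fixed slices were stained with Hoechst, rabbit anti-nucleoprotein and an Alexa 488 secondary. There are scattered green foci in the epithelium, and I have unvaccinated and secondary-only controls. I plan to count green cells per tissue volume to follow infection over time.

A hasty verdict that green counts miss late infection would misidentify what is green in your slices. That concern arises with GFP-expressing vaccine in fox tonsils, where from day 2 some cells rich in nucleoprotein (N) lack reporter fluorescence. Your vaccine encodes no reporter, and your green signal is the antibody stain for N itself. Go ahead and count green cells as planned.

1. Choose slices at regular intervals through each tonsil, keeping the surface epithelium intact. The foci are scattered, so choosing only promising slices would inflate the density.
2. Make tiled overviews in the Alexa 488 channel and mark the foci. Keep a record of all the tissue examined.
3. Take sequential stacks at 405 nm for nuclei and 488 nm for N. Resolve the cytoplasmic inclusions, hold the settings constant across days, and check that staining extends through the depth you will count.
4. Establish a threshold from your unvaccinated and secondary-only slices, which show how much signal comes from autofluorescence and nonspecific binding.
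5. Count each nucleated cell whose cytoplasm exceeds that threshold once, even if it spans several optical planes. Flag loose debris and signal found only in phagosomes.
6. Calculate each animal's density as its green-cell count divided by its surveyed volume. That volume is the examined area multiplied by the counted depth, summed over slices, and it includes regions where you found nothing.
7. Plot the individual animals against day, treating each fox as one replicate.

You can read a decline in the ordinary way, as fewer antigen-positive cells per volume, subject to the variation among animals. Label the axis as N-positive cell density, since antigen can remain after virus production ends. If an animal has no positive slices, report that finding without concluding that its vaccination failed.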